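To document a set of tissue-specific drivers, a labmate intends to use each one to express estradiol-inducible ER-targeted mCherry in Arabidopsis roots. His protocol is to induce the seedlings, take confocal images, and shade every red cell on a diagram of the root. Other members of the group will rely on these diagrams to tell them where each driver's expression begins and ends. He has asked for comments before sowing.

Shading every red cell is the customary approach, but it risks making the domains too broad. With one estradiol-inducible ER-mCherry cassette, cells beside the source show a weak nuclear and cytoplasmic halo that fades with distance. This is known for expression in the epidermis and lateral root cap, endodermis, and xylem pole pericycle. It is not established for other constructs or weak promoters. Free mCherry moving between cells is the likely explanation, but this is untested, and how the free protein would arise is unresolved.

Because his diagrams are about boundaries, I recommend these changes.

1. He should drive ER-targeted CFP from each promoter and induce it alongside mCherry with 10 μM β-estradiol for 24 hours. Under these conditions CFP is detected only in the source cells while mCherry forms a halo, although the reporters may not be equally sensitive.

2. He should choose lines with clear CFP in the source cells. Some lines induce mCherry with no detectable CFP, so red fluorescence is not enough to select them.

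3. He should image wild-type roots at the same settings and regard matching signal as background. The meristem autofluoresces in the CFP channel, which could hide faint expression there.

4. For any driver available only with mCherry, he should take thin sections through the nuclei of dim cells at increasing distances from the source. He should expose for those cells and exclude any that match wild type. A clear ER network or perinuclear ring counts even with some nuclear signal, allowing for protein inherited through division. Cells with only diffuse nuclear and cytoplasmic signal stay unassigned. This check reveals a halo, but cannot identify its cause or rule out very weak expression.

The finished diagrams should be based on CFP wherever possible, with shading only on cells that show clear ER signal, including those in unexpected layers.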